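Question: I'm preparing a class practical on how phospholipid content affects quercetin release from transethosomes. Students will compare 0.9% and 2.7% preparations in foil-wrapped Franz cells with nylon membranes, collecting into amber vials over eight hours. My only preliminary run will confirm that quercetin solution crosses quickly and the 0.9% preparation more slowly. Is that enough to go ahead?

Best answer: Most people would ask about light damaging the quercetin, but your foil and amber glass cover that. I'd look instead at the porous material you are approving with two samples and then trusting with a third. Solids with a lot of surface gather molecules and particles, and the result can be indistinguishable from the effect being taught. In single-molecule microscopy, fluorescent protein stuck to the observation well gets counted as protein bound to its partner, unless a second signal is checked.

For your students, drug held up at the nylon would be counted as drug not yet released. The 2.7% preparation can run about three times slower on nylon than on PTFE, probably because vesicles associate with the membrane, even though both your preliminary samples give matching rates on the two. The whole class could reproducibly learn the ranking backwards.

Expand the preliminary run, because vesicles trailing a solution doesn't show that a membrane is suitable. Include the 2.7% preparation, and test all three donors on 0.2 µm nylon and PTFE, about six cells each. Presoak both, giving hydrophobic PTFE an hour in 50% ethanol. Plot cumulative release against the square root of time, taking the slope as the rate and the squared horizontal intercept as the lag. Sonicate the cut-up membranes in ethanol for 15 minutes to measure what they kept. Give the class the membrane with brief lags and low retention for both preparations.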